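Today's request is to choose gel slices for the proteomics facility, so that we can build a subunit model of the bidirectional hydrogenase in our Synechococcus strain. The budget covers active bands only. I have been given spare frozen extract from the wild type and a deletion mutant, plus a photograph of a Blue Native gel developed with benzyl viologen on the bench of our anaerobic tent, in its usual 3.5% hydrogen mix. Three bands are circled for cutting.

The model can only contain complexes that I cut out, so I need a trustworthy set of bands first. Tent gas gives around 30 µM dissolved hydrogen, against 0.8 mM for the pure gas. Since hydrogen both feeds the enzyme and helps revive its oxidized states, an abundant complex could be sitting unstained between those circles. The facility would never receive it.

I will rerun both extracts in duplicate, cold and anoxic. One gel gets sealed, inside the tent, in anoxic buffer with 1 mM benzyl viologen and tetrazolium chloride to make the stain permanent. I will flush it with 100% H2 at the vented manifold and leave it under that gas until successive photographs show nothing new. Its twin gets the same dyes and time in tent gas. This effect rests on qualitative evidence from one enzyme, and the twin will tell me whether ours shares it.

From the pure hydrogen gel, I will cut every band that the mutant lacks. Then I will compare apparent masses with summed subunit masses, allowing repeats and remembering that separate complexes can migrate together.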